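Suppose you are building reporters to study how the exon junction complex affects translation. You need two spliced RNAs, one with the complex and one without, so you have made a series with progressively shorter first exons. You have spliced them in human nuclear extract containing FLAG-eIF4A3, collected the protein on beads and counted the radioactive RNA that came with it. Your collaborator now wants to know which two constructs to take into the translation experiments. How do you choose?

You might rank them by counts, but think about what you would be ranking. In gentle buffer, eIF4A3 brings down splicing complexes it has merely joined, as well as RNA it has clamped. You could reject a perfectly good negative reporter because its intermediates came along.

What separates the two is 1% Empigen BB. It strips the loosely recruited protein, while eIF4A3 locked onto RNA by MAGOH–Y14 stays put. Do you need UV first? You don't. The lock is so stable that even Y14, attached through its partners, still brings down the message.

So repeat the experiment. Alongside your candidates, take a full-length first exon and one of about 15 nucleotides, too short for deposition 20–24 nucleotides before the junction. Make each with and without a 3′ splice-site mutation that blocks ligation. Add mammalian cell extract containing FLAG-eIF4A3, FLAG-Y14 or the tag alone at the start, because the subunits hardly swap later, and splice for about two hours.

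Now split each tube. One half is immunoprecipitated in 20 mM HEPES pH 7.9, 200 mM NaCl, 2 mM MgCl₂, 0.2% Triton X-100, 0.1% NP-40 and 0.05% deoxycholate. The other gets Empigen as well, from binding through the last wash. Use proteinase K, extract the RNA, and run a gel with 12% of the input. Band by band, subtract the tag-only signal, divide by the input signal and multiply by 0.12.

Look at your stalled controls first. The long one should survive with both baits. The short one should show up only with eIF4A3 and vanish in Empigen. Then choose a positive reporter whose spliced band survives with both baits, and a negative one that splices but whose product stays at background in both buffers.

The support for this is qualitative and comes from a single substrate family, so let your paired halves tell you how much the detergent costs in yield.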